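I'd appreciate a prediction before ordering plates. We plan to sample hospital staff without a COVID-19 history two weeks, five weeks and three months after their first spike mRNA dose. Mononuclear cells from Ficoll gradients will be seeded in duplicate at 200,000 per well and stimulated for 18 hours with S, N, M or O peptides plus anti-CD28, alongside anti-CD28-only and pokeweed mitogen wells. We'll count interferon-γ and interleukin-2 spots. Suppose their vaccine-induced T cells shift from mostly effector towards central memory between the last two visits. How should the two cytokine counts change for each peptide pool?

Each spot represents a cell that secreted the cytokine during the 18 hours. Effector and effector memory cells favour interferon-γ, whereas central memory cells make relatively more interleukin-2, and overnight stimulation captures both. The vaccine encodes only spike, so its effects should appear in the S wells.

If the study reached a wrong conclusion despite clean anti-CD28 wells and strong pokeweed responses, the likeliest unseen step would be enrolment. Those controls establish background and cell competence, but cannot reveal whether spike-specific cells came from vaccination, unnoticed infection or seasonal coronaviruses, and there is no pre-dose sample. To distort the trend, however, such cells would have to be comparable in number to the vaccine response and change between the last two visits. Seasonal cross-reactivity is usually weak and fairly stable, so it mainly adds a small offset. Unnoticed infection is plausible in some staff, but would usually show in the N, M or O wells, allowing those donors to be analysed separately.

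Another possibility is that overall contraction hides the shift. Central memory cells can become a larger share of a shrinking population, so interleukin-2 spots need not increase. This is quite likely, but it affects absolute counts while leaving the balance between the cytokines informative.

Between five weeks and three months, S-specific interferon-γ spots should therefore fall, while S-specific interleukin-2 spots should hold up better, staying level, declining less or rising modestly. The interleukin-2 to interferon-γ ratio, calculated after subtracting the anti-CD28 background, should rise. Both counts for N, M and O, taking O to mean accessory ORF peptides, should stay near background at every visit, apart from occasional donors with cross-reactivity or infection. The plates can be ordered as planned.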